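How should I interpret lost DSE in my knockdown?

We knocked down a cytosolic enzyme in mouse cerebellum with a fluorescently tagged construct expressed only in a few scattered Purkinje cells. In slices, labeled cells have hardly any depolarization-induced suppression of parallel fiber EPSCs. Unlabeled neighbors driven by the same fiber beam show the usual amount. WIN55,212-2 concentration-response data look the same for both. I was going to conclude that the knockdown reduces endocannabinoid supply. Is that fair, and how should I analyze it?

Best answer: Yes, that is a fair reading of your design.

The inference gets risky when a manipulation also reaches the presynaptic neurons, as a global knockout or a drug incubation would. CB1 function can then drop far enough to nearly erase DSE while WIN's EC50 and maximum hold steady, probably because WIN needs only a small part of the receptor pool. In that setting you would test 2-AG and the partial agonist THC before declaring the receptor healthy. Experience varies among labs, so check with those drugs if you ever move to such a design.

Your construct is confined to scattered Purkinje cells. The relevant CB1 receptors sit on granule cell axons, which do not express it, and the same beam responds normally to endocannabinoid from the cells next door. You can go ahead with the usual analysis:

1. Apply identical criteria for baseline stability and series resistance to labeled and unlabeled cells.
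2. Quantify DSE as the percentage drop in EPSC amplitude just after depolarization, using the same pulse length and measurement window throughout.
3. Compare labeled cells with their neighbors, preserving the pairing and accounting for cells from the same mouse.
4. Turn each WIN response into percent inhibition with 100 × (1 − drug amplitude/baseline amplitude).
5. Fit logistic curves and give the differences in EC50 and maximum with confidence intervals, so readers can judge how closely they agree.
6. Show that a nontargeting construct leaves DSE alone, as you would for any knockdown.

If those comparisons bear out your impression, write that postsynaptic knockdown reduces DSE, consistent with reduced endocannabinoid supply. Avoid specifying synthesis, since less calcium entry or impaired release could give the same picture, and limit the claim to the parallel fiber synapses you recorded.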